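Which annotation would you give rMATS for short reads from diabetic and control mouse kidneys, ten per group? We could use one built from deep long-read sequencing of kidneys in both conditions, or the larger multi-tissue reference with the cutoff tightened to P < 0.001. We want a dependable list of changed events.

Your options differ in how many candidates they propose that the sample doesn't contain. Such candidates can pass a statistical test, probably by drawing on signal from overlapping real ones, and greater stringency doesn't ask whether they exist.

With the larger reference, rMATS would construct events from isoforms foreign to kidney. At a given cutoff, these can add calls, including false structures that survive even P < 0.001 and would be reported as effects of diabetes. Some of the extra calls would be real, however.

Make the kidney annotation your primary one, keeping isoforms seen in either condition, because hard pruning loses real events. Then run the broad reference on the same alignments and match by coordinates. Accept an additional call only after verifying its two paths separately, each by a long read or by split reads over every defining junction, with the groups pooled. Confirm those that matter most by RT-PCR.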